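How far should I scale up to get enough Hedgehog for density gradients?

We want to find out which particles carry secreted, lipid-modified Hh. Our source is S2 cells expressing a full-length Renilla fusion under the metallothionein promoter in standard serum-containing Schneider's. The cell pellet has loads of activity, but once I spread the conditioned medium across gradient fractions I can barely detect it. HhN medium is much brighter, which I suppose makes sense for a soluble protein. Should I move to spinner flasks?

Best answer: The natural first move is to grow more cells or induce harder, but your pellet suggests that you already make plenty of protein. Much of it may be immature. Full-length Hh must react with cholesterol to cleave, and S2 cells depend entirely on outside sterol. Serum can be insufficient during overexpression, leaving precursor in the endoplasmic reticulum. Stronger induction may simply add to that pile.

Try cholesterol supplementation before choosing a culture volume.

First, set up small cultures of both constructs in complete medium with a water-dispersible cholesterol concentrate at 0, 0.5×, 1× and 2×. The usual starting strength, 1×, takes 0.4 mL of 250× stock per 100 mL. Begin after any transfection and allow five days, including the supplement at every feed.

Next, replace the medium, keeping the same doses, and induce with 100 µM copper sulfate for 36 hours.

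Then probe lysates for the signalling domain. Mature fusion runs around 56 kDa and precursor around 80 kDa. Compute f = mature/(mature + precursor), along with R = medium activity/lysate activity, and follow cell health with cytoplasmic firefly luciferase. Relief of a shortage should lift f and R for the full-length fusion, with no lift in HhN's R.

Finally, adopt the lowest dose at which f stops improving and the cells stay well. Record it with f and R. You can estimate release relative to mature cellular protein as R/f, if the two forms are equally bright and only the mature one exits. Size the preparation from actual output, though: divide the activity your gradient needs by the new activity per mL, allowing for handling losses.

Include a carrier-only culture if you can, and run its medium on the gradient too, since cyclodextrin could alter release. Don't treat HhN's yield as the target, because it traffics differently. Also, cleavage alone won't establish that your material is palmitoylated.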